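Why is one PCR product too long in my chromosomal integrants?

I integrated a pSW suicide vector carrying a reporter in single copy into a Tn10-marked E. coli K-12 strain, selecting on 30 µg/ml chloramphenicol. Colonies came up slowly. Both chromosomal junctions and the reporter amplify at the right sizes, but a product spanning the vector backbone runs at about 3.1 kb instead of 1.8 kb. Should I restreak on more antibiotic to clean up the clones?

More antibiotic would probably favour the longer form. An extra 1.3 kb matches IS10, which your host's Tn10 supplies. Chloramphenicol can select cells in which it has inserted between the cat promoter and coding sequence, probably helping a single cat copy provide enough resistance. Your junction and reporter PCRs can miss this entirely.

Repeat the integration from verified plasmid, using about 10 µg/ml in plates and broth from the first selection. Check that the parent strain cannot grow at that dose, and increase it only if necessary. Keep passages few, and use a verified IS10-free recipient if your experiment allows. Moving an affected clone to a lower dose will not repair it.

To confirm the diagnosis, amplify across the cat promoter and sequence the product. Look for IS10 roughly 50 bp before the start codon, with a 9 bp duplication flanking it.

Screen plenty of new colonies with that PCR too. The dose advice rests on little evidence, and even with mild selection, more than half of your integrants may carry the element.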